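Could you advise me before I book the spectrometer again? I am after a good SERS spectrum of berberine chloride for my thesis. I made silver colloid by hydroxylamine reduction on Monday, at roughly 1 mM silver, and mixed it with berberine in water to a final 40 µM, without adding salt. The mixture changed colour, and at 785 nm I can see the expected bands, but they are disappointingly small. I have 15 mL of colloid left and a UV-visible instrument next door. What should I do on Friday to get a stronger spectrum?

Spectra like yours come from aggregates that berberine itself creates, so its dose controls the enhancement. Signal peaks sharply near 1 µM, drops severalfold at 10-100 µM and disappears at 0.1 µM. Your colour change is no reassurance, since overdosed silver also aggregates.

On Friday, add 25 µL of 20 µM berberine to 475 µL of unused colloid and measure immediately. The optimum is only roughly established, so also try 0.5 and 2 µM at equal age. Let the strongest extinction band near 700 nm guide you, because monolayer estimates are too uncertain to locate the peak.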